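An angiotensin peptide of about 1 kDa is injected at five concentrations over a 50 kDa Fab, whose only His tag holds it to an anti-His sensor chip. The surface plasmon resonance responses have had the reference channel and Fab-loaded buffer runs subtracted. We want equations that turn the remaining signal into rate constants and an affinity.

Response tracks mass, so R/Rmax ≈ occupancy − 50f, where f is the fraction of Fab lost beyond that in blanks. Global 1:1 fitting assumes f = 0. Yet binding apparently can release Fab, and f = 0.01 removes half of Rmax.

If concentration-dependent sagging or negative tails appear without reference binding, separate the phases. Before the downturn, f is smallest, so fit only that segment to R = Req × (1 − exp(−kobs × t)). Since kobs = ka × C + kd, the slope against concentration C yields ka. Afterwards, treating f as constant gives R = A × exp(−kd × t) + offset, with a free, possibly negative offset. Then KD = kd/ka. Continuing loss leaves bias, so check the residuals.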